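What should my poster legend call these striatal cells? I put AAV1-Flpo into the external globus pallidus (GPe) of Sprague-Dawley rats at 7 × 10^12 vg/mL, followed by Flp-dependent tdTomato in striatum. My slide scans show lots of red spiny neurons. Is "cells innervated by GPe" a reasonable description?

Use "putative GPe recipients," after checking direction. AAV1 also moves retrogradely, yet your setup appears to mark mainly recipients despite striatum's enormous projection to GPe. Findings vary between labs, so test yours.

Stain for mu-opioid receptor and count equal, adjacent matrix and striosome areas within reporter coverage. Compare each rat's matrix/(matrix + striosome) fraction with separately traced GPe boutons and with somata labeled by FluoroGold from GPe. Expect boutons to favor matrix roughly fivefold and FluoroGold to split evenly. Strongly matrix-biased red cells support transsynaptic labeling, while an even split suggests retrograde uptake.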